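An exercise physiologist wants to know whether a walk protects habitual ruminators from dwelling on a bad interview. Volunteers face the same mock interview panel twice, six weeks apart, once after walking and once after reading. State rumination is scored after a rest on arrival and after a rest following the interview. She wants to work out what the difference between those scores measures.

Call arrival rumination A, rumination immediately before the interview B, and final rumination C. Then C − A = (B − A) + (C − B). An earlier fall can therefore cancel a real rise, and only measuring B separates them. Keep A because, like C, it follows rest.

On repetition, reliable increases over A may nearly disappear, and perhaps a third of habitual ruminators finish reliably lower, although heart rate still rises. Examine C − A and C − B at each visit before inferring failure or reversal. Evidence is limited, so pilot both interviews.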